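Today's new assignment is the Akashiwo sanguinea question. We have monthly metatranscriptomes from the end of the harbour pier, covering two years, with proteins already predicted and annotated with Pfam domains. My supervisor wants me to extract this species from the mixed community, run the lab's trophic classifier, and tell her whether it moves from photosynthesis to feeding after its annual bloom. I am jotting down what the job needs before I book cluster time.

Normally I'd bin against one database and vary cutoffs and depth, but every run would share its gaps. Unmatched genes look silent, which can invent or hide a switch. I'll book time for two binnings, EukProt and PhyloDB, with everything else identical, and compare the monthly calls. Within each bin, I'll also total expression by KEGG pathway and set photosynthesis against digestion and other catabolism, even where the calls match. A shift supported by both databases and the pathways counts as a prediction. Anything less goes to her as unresolved.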